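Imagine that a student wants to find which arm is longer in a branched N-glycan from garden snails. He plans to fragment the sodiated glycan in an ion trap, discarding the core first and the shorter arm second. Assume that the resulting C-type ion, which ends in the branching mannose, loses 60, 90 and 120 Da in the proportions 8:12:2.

**Does the largest loss establish 1→3?**
No. The 90 Da loss should be at least five times each alternative, and here it is just 1.5 times the 60 Da loss.

**Must two isomers be present?**
No. Removing a 3-arm last can make a single 1→6 glycan give 4:6:1, a possibility that needs testing in this snail sample.

**What should he do next?**
He should reverse the cleavages, withhold assignment unless the pattern becomes about 5:3.5:1, and assign the longer arm as 1→6 if it does.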